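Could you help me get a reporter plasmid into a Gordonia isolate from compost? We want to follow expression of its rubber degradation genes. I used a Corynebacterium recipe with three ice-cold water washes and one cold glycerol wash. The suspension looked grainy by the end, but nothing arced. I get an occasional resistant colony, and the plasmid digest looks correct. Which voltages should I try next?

Leave the voltage alone for now and test the wash temperature. Graininess suggests clumping, which cold washes can provoke in some actinomycetes even when their relatives tolerate chilling. Cells inside clumps probably meet little DNA and an uneven field, and a voltage series would leave those clumps in place.

Harvest one culture without icing it and divide it. Wash half as usual. Wash the other half three times in room-temperature deionized water and once in room-temperature 10% glycerol, inspecting every resuspension. Compare both under a microscope, match their final densities, and chill them equally. Pulse promptly with identical DNA amounts and settings, including a no-DNA control.

For each half, calculate efficiency as colonies / (µg DNA × fraction of the recovery plated). Be wary of normalizing to survivors, since an entire clump counts as one colony. Confirm transformants by PCR.

Support for warmer washing is limited to one Nocardia strain, so repeat with independent Gordonia cultures. Switch if the room-temperature cells are consistently smoother and transform better.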